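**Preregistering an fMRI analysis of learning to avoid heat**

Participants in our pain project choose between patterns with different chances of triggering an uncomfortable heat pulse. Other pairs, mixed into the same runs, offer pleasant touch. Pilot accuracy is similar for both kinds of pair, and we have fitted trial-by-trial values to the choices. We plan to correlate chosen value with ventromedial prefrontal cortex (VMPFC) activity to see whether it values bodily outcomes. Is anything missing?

**Accepted answer**

Ask for a confidence rating on every trial, and put it in the same general linear model as chosen value. The two rise together and both correlate with VMPFC activity, so value fitted alone can absorb a confidence effect. Matched accuracy does not protect you. People tend to feel a few percentage points surer when pursuing gains than when avoiding losses, and your ratings will reveal whether touch and heat differ similarly.

Before delivering the outcome, ask how probable it is, from 50% to 100%, that the better pattern was selected. Attach both variables to one cue regressor covering all pairs, and switch off serial orthogonalisation so neither gets priority. Z-score them within person and run. Doing so within condition would erase any touch–heat difference.

Extract both coefficients from an independent VMPFC mask, test each against zero, and run a paired comparison. Only a surviving value coefficient supports valuation beyond confidence. Check the regressors' correlation too, because heavy overlap makes both estimates imprecise. A null result would not prove that value signals are absent.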